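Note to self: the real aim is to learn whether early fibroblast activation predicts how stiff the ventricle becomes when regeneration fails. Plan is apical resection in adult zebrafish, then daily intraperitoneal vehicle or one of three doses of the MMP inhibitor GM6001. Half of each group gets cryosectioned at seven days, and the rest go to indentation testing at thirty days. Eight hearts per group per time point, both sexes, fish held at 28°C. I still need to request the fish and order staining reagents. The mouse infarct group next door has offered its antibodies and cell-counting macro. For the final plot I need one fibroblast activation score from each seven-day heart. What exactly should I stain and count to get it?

The seven-day hearts are destroyed by sectioning, so none can also give me a stiffness value. The final plot will therefore pair four group means, and it can only suggest a relationship. The score has to stay meaningful across the whole dose range.

The mouse group probably counts alpha smooth muscle actin cells. In zebrafish, activated fibroblasts need not become strongly positive myofibroblasts, while mural cells and injured myocardium can express smooth muscle genes. Vimentin is too broad, and mouse antibodies may not cross-react. Collagen protein would also mislead, because GM6001 can preserve it without activating anything. I want an injury-induced transcript, and postnb, encoding periostin, fits.

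Would seven days catch it? At one day I would mostly see clot and inflammation, and by thirty the response should be receding in controls. Seven should lie near the broad peak. The drug could delay that peak, but hardly enough to justify moving the harvest. Brightness could saturate there, which favors counting cells.

The size of the counting region matters more. A very thin border misses responding cells, while the whole ventricle dilutes them with muscle. The wound plus about 100 micrometers seems sensible. Dividing by all nuclei is tempting, but higher doses could reduce leukocyte entry and raise the score without adding one fibroblast. Tissue area avoids that particular artifact and roughly accommodates resection size. Surface epicardium also expresses postnb, but I can exclude it by position.

I would order a zebrafish postnb probe for fluorescent in situ hybridization and counterstain with DAPI. In three evenly spaced wound sections per heart, I would count nuclei with surrounding postnb signal in the wound and its 100 micrometer border, excluding the outermost cell layer, lumen and unorganized clot. Total positive cells divided by total square millimeters gives that heart's score. My two precautions are fixing the threshold against uninjured ventricle and counting blind. I am fairly confident this captures activation, and much less sure it will predict stiffness.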